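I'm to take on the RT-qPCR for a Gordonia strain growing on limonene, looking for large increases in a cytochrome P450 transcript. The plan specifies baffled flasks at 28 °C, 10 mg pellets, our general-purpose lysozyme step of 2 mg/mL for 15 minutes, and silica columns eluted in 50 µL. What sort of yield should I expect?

"General-purpose" means that somebody chose that strength for other cells. If mine have a higher threshold, I could get essentially no response from something quite able to respond. It reminds me of sparse neuron labelling, where the vector dilution that suits the hippocampus can leave cerebellar cells unlit, probably because they need more copies to trip the switch.

So I expect a nearly empty tube. I can also see myself blaming Gordonia's waxy envelope, giving up on enzymes and wasting cultures on steel beads, which seldom leave its RNA intact.

The analogy can't supply a dose, but for this genus one is known, albeit from limited evidence. Lysozyme works reliably at 40 mg/mL. I'll use 100 µL per drained pellet for an hour at 37 °C, with no detergent. I'll stay with the columns, since TRIzol after lysozyme mostly fails, and add DNase. Done that way, I can expect a few hundred ng/µL of intact RNA from nearly every pellet.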